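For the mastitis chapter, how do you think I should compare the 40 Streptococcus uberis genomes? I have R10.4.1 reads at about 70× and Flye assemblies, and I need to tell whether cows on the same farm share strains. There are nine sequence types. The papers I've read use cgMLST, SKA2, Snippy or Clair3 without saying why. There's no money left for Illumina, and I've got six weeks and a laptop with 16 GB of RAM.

I'd map reads within each sequence type, then cross-check with SKA2 on polished assemblies. SKA2 needs no reference and runs in minutes on your laptop, but assembly errors can make close pairs look unrelated. Mapping can also mislead, so report conflicting links as unresolved. R10.4.1 at 70× should be good enough without Illumina.

Check that the reads were basecalled with a recent Dorado sup model, and borrow a GPU if they need redoing. Polish with Medaka's bacterial model, then run ska build with k set to 31, followed by ska distance. Map reads to the best assembly from their ST with minimap2 and run haploid Clair3 with the matching model. Run BCFtools too, because --haploid_precise can discard real SNPs mislabelled as heterozygous. Pool both callers' sites and recount bases in every isolate, assigning N where support is mixed. Map the reference's own reads back too, since any calls expose error-prone sites to mask. Check for tight clumps of SNPs, as S. uberis recombines readily, and use Gubbins on the larger STs.

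There's no agreed strain cutoff, so plot within-farm against between-farm distances and show whether your conclusions hold at 5, 10 and 20 SNPs. A shared strain could reflect either transmission or a common environmental source.

cgMLST with chewBBACA is better for an overview across STs or comparison with other collections, though leftover indels can cost you loci. Snippy was designed for short reads, but takes polished assemblies with --ctgs, a useful check on borderline pairs. Try one farm first, and allow two weeks for analysis, leaving four to write.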